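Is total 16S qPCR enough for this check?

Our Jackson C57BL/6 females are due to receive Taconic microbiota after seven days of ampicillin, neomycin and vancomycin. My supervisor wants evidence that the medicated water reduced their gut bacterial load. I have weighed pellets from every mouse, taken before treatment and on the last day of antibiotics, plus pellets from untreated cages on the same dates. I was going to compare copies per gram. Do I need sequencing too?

Your qPCR is the right measurement for this question.

Total copies mislead when people use their recovery after antibiotics as proof that donor bacteria have established. Native survivors can restore the total within days, so only composition shows whose bacteria returned. Your second samples were taken while the mice were still on antibiotics, before any transfer, and you are asking how much bacterial material remains. There are no donor and native contributions to separate, so go ahead as usual.

1. Extract all pellets by the same method, mixing dates and groups across batches. Include extraction blanks.
2. Run universal 16S qPCR in replicate, with a standard curve and no-template controls.
3. Dilute a few extracts or add a known spike to check inhibition, which could otherwise look like depletion.
4. Calculate copies per gram as copies per reaction × dilution factor × (elution volume / template volume) / pellet mass in grams. Use wet or dry mass consistently, and note any watery stools.
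5. For each mouse, subtract baseline log10 copies per gram from the final value. If the final signal is near the blanks or below the quantification limit, report the reduction as a bound.
6. Compare those changes between treated and untreated animals, accounting for cage because cagemates share a bottle. Plot individual mice too, and check water intake for any with little decline.

Describe the result as a reduction in faecal 16S copies. The assay also detects DNA from dead cells, and a low signal does not establish sterility.

Keep the leftover baseline DNA, which will help identify native variants when you later assess the Taconic transfer. For the evidence your supervisor wants now, the before-and-after qPCR comparison is sufficient.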